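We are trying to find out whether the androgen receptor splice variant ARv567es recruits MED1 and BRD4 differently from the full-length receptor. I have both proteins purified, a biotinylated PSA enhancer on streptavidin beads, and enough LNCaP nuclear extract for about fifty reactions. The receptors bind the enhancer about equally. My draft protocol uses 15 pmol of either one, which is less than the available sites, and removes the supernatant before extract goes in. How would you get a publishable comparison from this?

A quick result at 15 pmol could label the stronger recruiter as the weaker one. Coactivator recovery can rise with receptor and then drop, and isoforms with similar DNA binding can peak several-fold apart. Spare sites and removal of the supernatant do not rule this out. Pre-bound receptor can come off during the extract incubation and might hold coactivators in solution, although that explanation is untested.

Spend your first reactions finding each receptor's best input.

1. Settle the amounts of DNA and extract, the volume, the incubation and the washes. Keep dihydrotestosterone present for the full-length receptor, and use the same buffer for the variant.
2. Pick a benchmark coactivator established for both forms, such as a p160 family member. Keep MED1 and BRD4 out of this choice, since they are your question.
3. Take each receptor through the whole pulldown at 0, 0.06, 0.125, 0.25, 0.5, 1, 2 and 4 µg.
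4. Probe for the benchmark, a second known coactivator and retained receptor, using an antibody to the shared N terminus. Check loading with a protein that binds the DNA beads regardless of receptor, such as Ku70.
5. For each form, select the lowest dose with close to maximal benchmark signal over the zero lane. Add doses if the best is your smallest or largest. Make sure the second coactivator also comes down well, and accept unequal doses. If bands are faint, try less receptor as well as more.
6. Perform three independent pulldowns at the selected doses, comparing the forms on one gel. For MED1 and BRD4, give absolute recovery and (signal − zero-lane signal) / receptor retained after the last wash.

That ratio can vary with dose and is not an affinity, so test differences at neighboring inputs and by chromatin immunoprecipitation. If a reviewer wants matched occupancy, match where neither form has passed its peak. How widely the decline occurs is unknown, so repeat the series whenever the factor, enhancer or extract changes.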